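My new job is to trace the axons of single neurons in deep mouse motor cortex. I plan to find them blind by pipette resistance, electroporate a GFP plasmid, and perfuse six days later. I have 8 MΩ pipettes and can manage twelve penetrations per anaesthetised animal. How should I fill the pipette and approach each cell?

The tip stays outside the neuron, but the pulses briefly join its contents to the cytoplasm. A fluid that suits a cell's exterior may injure it once admitted, perhaps by upsetting ion gradients, though that is untested.

My instinct would be saline or ACSF. In mouse cortex, on one laboratory's evidence, those give normal contacts and essentially no labelled cells, so I would lose every axon without warning.

I'll use internal solution instead: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. I'll add dye and 100 ng/µl plasmid, then filter. I'll stop advancing when resistance is 8–10% above baseline and release the pressure. Silent cells will get single 2–5 ms pulses of 10–200 nA, and I'll electroporate only those that spike.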